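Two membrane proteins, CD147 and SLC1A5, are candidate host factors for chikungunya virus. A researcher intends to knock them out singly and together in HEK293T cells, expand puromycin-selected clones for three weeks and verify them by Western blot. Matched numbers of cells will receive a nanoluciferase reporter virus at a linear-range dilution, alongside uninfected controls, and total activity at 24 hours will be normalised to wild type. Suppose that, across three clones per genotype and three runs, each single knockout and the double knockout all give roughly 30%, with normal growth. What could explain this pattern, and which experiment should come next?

If the proteins contributed independently, two knockouts that each leave 30% should together leave about 9%. A double knockout at 30% instead suggests that either loss disables the same process. This is plausible because CD147 associates with nutrient transporters, including SLC1A5, and supports the surface delivery of some partners. Both could be needed in one complex, or one could simply keep the other in place.

An assay floor could also produce equal values, but it would need to be nearly a third of the wild-type signal. The linear-range dilution and uninfected controls make this unlikely. Nanoluciferase carried in with the inoculum escapes those controls, but after washing it should be small beside 24 hours of replication.

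Another possibility is that selection and cloning lowered susceptibility relative to parental cells. However, nine normally growing clones are unlikely to converge on 30% by chance, and there is little reason to expect puromycin selection alone to cause a lasting threefold reduction.

The likeliest explanation is therefore a shared complex or pathway that supports infection, with the remaining signal arising independently of it. The next experiment should measure total and surface levels of each protein in the other's knockout, including cDNA-rescued cells and non-targeting clones, with reporter activity read in parallel. If losing CD147 removes surface SLC1A5, or the reverse, that single knockout is effectively a double. If both partners stay in place, a joint functional requirement is more likely. Because 24-hour luminescence combines entry, replication and spread, an entry-specific assay should follow before either protein is called an entry factor.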